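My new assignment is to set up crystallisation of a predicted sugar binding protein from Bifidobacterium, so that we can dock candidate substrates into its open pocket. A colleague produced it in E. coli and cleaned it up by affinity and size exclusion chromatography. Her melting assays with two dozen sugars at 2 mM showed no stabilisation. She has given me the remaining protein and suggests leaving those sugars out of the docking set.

This plan assumes that the pocket is empty and that those sugars do not bind. Neither is established. The protein could have kept a host sugar through both columns, in which case I might crystallise a closed complex and exclude the right answer from docking.

Could 2 mM sugar really have been missed? Equilibrium theory says that it should raise the melting temperature regardless, but I must not let that argument replace the experiment. With these proteins, thorough dialysis can turn no response into a shift of around 10 °C.

So before setting any drops, I will give the stock four consecutive dialyses in fresh, briskly stirred buffer and rerun her exact plate, with protein at 20–40 µM and sugars at 1–2 mM. One bath may achieve little, since only about KD/(KD + [empty protein]) of the ligand is unbound and able to escape. For a tight binder, that can be under one percent. After her plate, I will cover the sugars it omitted.

Should the wells remain flat, the next treatment is 6 M guanidine hydrochloride, followed by two refolding dialyses and filtration. I will check for a cooperative transition, which indicates folding without guaranteeing vacancy, and screen once more. Other compound classes come after that. Continued silence could mean a missing compound, a stubborn occupant or bad refolding.

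For shifts of roughly 2 °C and upward, I will measure affinity by isothermal titration calorimetry, including related sugars, because the largest shift need not mark the tightest ligand. With good concentrations, the fitted stoichiometry also estimates the share of available sites. A value well short of one calls for further stripping to see whether it climbs, although inactive protein can also depress it.

Few proteins underpin this approach, and their occupancy was inferred. I will look for a drop in baseline melting temperature and request mass spectrometry before calling my crystallisation stock empty.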